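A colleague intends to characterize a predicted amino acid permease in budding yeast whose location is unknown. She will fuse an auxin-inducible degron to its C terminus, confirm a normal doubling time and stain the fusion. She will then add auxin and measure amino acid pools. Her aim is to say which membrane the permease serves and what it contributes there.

The plan needs a second strain before it can name a membrane. A normal doubling time does not show that a fusion is in the right place. In Toxoplasma, one putative transporter carrying mAID-3HA collects transiently near the nucleus while growth stays normal, yet with a small tag at the same end it marks the inner membrane complex. The cause is unresolved, and whether yeast proteins behave similarly is not established, so she should check hers.

She should knock in a small epitope alone and stain that strain next to the degron strain without auxin. Growth phase and bud stage should match. A marker for the expected membrane and a long exposure will help reveal any faint pool there.

The depletion experiment needs its own evidence. Untreated cells should grow and look normal, auxin should remove the protein efficiently, a degron-free copy should rescue the defect, and an independent knockdown should reproduce it. Amino acids should be measured in parent and degron strains, each with and without auxin.

I would approve the plan with these additions. Should the patterns differ, she should adopt the small tag's location provisionally and retain the validated degron strain for depletion.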